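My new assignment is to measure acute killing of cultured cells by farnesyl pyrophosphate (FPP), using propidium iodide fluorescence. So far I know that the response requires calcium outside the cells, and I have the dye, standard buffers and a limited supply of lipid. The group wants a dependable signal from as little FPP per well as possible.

I must add calcium last. Washed cells get FPP in calcium-free saline for 10 minutes, and then I add CaCl₂ to 2 mM and immediately follow dye uptake. Dosing straight into calcium-containing buffer can precipitate FPP, probably wasting part of it. For P815 cells, I can budget around 9–12 µg/mL for detectable death, compared with 30–60 µg/mL in Tyrode's buffer. Other buffer differences may contribute to that saving, so I will titrate my own cells with both orders in one buffer.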